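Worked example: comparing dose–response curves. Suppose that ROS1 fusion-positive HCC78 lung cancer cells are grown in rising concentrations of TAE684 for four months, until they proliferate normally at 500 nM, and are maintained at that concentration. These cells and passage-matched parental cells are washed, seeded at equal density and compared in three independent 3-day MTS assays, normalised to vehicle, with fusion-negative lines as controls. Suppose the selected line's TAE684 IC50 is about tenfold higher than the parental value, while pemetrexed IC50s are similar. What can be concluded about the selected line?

If this comparison gave a wrong answer despite clean controls, the first place I would look is the cells' history, because only the selected line enters the assay straight from drug. Continuous exposure can sustain a reversible tolerant state, which neither passage matching nor fusion-negative controls would detect. However, typical drug-tolerant persisters survive while dividing slowly, whereas these cells proliferate normally at 500 nM after four months of selection. A short-lived tolerance is therefore an unlikely explanation. Even if the adaptation eventually faded without drug, the measured loss of sensitivity would be real, and only a claim of permanence would be wrong.

The wash is the other step worth considering. Retained TAE684, or a response to withdrawal, could alter growth in the selected line's vehicle wells, and slower growth can inflate a three-day IC50. Producing a tenfold shift this way would require a substantial growth difference. That should also blunt the response to pemetrexed, which depends strongly on DNA synthesis, yet its IC50 is similar. Sustained growth at 500 nM also supports resistance independently of the MTS readout.

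You can conclude that the selected line has acquired roughly tenfold resistance to TAE684 relative to its parent under these conditions, with no evident cross-resistance to pemetrexed. This argues against a general loss of drug sensitivity, although one comparator cannot exclude changes such as drug efflux. The curves do not distinguish a ROS1 mutation from bypass signalling or another adaptation, so ROS1 sequencing and phospho-ROS1 measurements under treatment would be sensible next steps. Retesting after several drug-free weeks is needed only if you also want to call the resistance stable without selection.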